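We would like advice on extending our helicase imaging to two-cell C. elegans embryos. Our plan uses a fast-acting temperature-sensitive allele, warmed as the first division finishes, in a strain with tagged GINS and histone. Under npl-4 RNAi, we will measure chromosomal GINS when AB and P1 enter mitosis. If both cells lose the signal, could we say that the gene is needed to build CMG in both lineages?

Not from those frames. In the first cycle, depleting SLD-2 can give that appearance, although its job is to activate CMG once GINS and CDC-45 have arrived. I suspect the same ambiguity awaits you one division later.

Follow each cell continuously from the end of first mitosis to its own mitosis. Include npl-4 RNAi alone, and watch for GINS carried over from the previous cycle. If fresh GINS binds and then disappears, give up the mitotic score.

My first try would be to measure it in early S phase while timing decondensation. In zygotes, GINS persisting on chromosomes that are slow to open points to failed activation. Before borrowing that reading, show that it distinguishes SLD-2 loss from loss of the assembly factor DNSN-1 in AB and P1, ideally inactivating them at the same stage.

If your mutant resembles SLD-2 loss, I'd bet on activation and look for bound CDC-45 and reduced early EdU incorporation. Run those controls first, and keep the assembly claim out of your draft for now.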